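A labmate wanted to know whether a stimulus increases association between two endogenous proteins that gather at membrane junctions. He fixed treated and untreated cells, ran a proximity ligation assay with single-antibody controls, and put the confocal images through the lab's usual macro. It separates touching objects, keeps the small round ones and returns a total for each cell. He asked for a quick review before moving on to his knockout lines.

Measure spot area and intensity alongside count, and let positive and negative controls decide the primary readout before any knockouts are analysed. Clustering can enlarge spots while their number stays level, so an unchanged total would not establish unchanged association. For STIM1 and Orai1 after store depletion, labs disagree about whether number increases, and the reason is untested. He needs to see how his own pair behaves.

The macro currently cuts up or throws away the very spots that could carry the response. He should remove watershed splitting, the roundness filter and the tight size ceiling, keeping only a minimum for noise. After outlining cells independently and subtracting background, he should apply one threshold per experiment, derived from the single-antibody controls and retaining untreated spots. Analyze Particles can then supply count, total area and integrated intensity. For cells with spots, mean area equals total area divided by count.

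The measure to adopt is the one that most reliably separates stimulated from unstimulated control cells over independent, identically amplified runs. He should also confirm agreement between area and intensity, stability under small threshold changes and consistency with a functional assay.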